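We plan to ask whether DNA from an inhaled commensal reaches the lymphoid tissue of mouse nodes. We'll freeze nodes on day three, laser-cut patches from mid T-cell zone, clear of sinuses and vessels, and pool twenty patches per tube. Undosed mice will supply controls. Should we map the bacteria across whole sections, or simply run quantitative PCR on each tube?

You would be inferring location from a pooled sample, which misleads when the sample includes a neighbouring compartment. Flow cytometry, for instance, credits an epithelial sheet with reporter made by stray cells lying on top of it.

Whole nodes have such a neighbour. Bacteria on the capsule or in attached lymphatics can yield hundreds of colonies with almost no entry, so those experiments need compartment counts alongside culture. But the outer tissue must get into the tube to contribute, and your laser leaves it on the slide.

Go ahead with PCR. Extract each pool whole and compare it with your undosed controls. Signal above that background can be reported as bacterial DNA within the T-cell zone, with no further mapping.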